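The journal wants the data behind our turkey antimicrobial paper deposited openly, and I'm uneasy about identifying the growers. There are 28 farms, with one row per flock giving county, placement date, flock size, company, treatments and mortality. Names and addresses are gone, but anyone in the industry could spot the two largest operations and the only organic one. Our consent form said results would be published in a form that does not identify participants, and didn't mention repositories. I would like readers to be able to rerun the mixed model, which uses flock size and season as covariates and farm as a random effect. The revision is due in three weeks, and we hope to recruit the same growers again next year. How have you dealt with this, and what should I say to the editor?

I wouldn't deposit these rows openly, because recognizable farms would breach your consent. Even without county and company, flock size could reveal the largest growers, and treatments the organic one.

Instead, deposit the code, summary results and a clearly labeled synthetic dataset, which lets readers run the model without exactly reproducing it. Offer the real model variables, with random farm codes and season replacing dates, under a data use agreement. Ask your ethics committee now whether that requires the growers' permission.

Write to the editor this week: "Participants consented on condition that they would not be identifiable, and farms remain recognizable in the flock records. We request an exception to open deposition. We will publish code and synthetic data and, subject to ethics approval, provide the analysis dataset through controlled institutional access."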